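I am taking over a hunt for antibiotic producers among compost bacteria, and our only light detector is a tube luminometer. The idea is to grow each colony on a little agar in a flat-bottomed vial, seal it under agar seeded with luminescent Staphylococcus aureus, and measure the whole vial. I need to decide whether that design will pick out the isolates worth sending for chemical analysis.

One number per vial has the same weakness as one number per microplate well. In wells, an overlay can leave a collar of glowing cells around an excellent producer, and my luminometer would add in such light too. I am inclined to think hydrophobic compounds fail to reach the outer agar. What I can rely on is that, in plates, this reporter gives a good deal fewer mistakes in broth.

That makes broth over agar-grown colonies my first choice. Still, the advantage largely disappears with Escherichia coli Xen14, and I am changing the vessel, so I want both versions checked on known strains. I will use tyrothricin-producing Brevibacillus parabrevis, another producer and a quick-growing nonproducer, along with reporter-only and reporter-free vials. I will start at 5 × 10^5 CFU/mL, measure at 24 and 48 hours, and borrow an imager to look for collars.

My threshold will be the reporter-free mean plus four standard deviations. Provided broth gets the producers down to it with the nonproducer well clear, I will screen triplicate vials that way and send the chemists only isolates that also pass a zone assay.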